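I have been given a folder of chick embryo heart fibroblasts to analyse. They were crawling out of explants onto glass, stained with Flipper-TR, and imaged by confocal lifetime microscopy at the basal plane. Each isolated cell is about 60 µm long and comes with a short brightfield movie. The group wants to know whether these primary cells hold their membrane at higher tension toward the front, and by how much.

My first thought is to subtract the centre from a thin strip along the front. But what would that strip contain? At the outline, the section catches free membrane, which reads about 0.25 ns above membrane stuck to glass. That is probably why the outer 1–2 µm reads high even at edges that are pulling back. The gradient I want totals only about 0.2 ns, so I could double it or invent it.

I need profiles, then. I'll assign front and rear from the movies and average lifetime in 0.5 µm bins of distance d from the nearest edge. Wherever the pooled rear profile flattens, probably at 2–3 µm, becomes my cutoff at both ends. From there to 10–12 µm, or sooner if the pooled front levels off, I'll fit τ(d) = a − G·d per cell and report G in ns/µm.

These windows haven't been benchmarked, so I should confirm that the rear slope is near zero and that cutting another 1 µm barely alters G.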